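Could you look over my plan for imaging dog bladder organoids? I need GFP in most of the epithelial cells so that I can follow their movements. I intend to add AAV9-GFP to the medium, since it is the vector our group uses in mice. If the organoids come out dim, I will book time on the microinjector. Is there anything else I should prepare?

Prepare a serotype comparison first. In human stem-cell-derived kidney organoids, AAV6 labels broadly while AAV9 gives no visible signal, perhaps through different receptor use. AAV9 fails on their exposed monolayers too, so better access alone cannot rescue it. Your bladder cells may rank the vectors differently. Give a few wells AAV6 or AAV9 with the same GFP cassette and dose per cell, leave others untransduced, and image at 72 hours and about a week. Switch if AAV6 clearly labels more epithelial cells without harming them, and hold off booking the injector until then.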